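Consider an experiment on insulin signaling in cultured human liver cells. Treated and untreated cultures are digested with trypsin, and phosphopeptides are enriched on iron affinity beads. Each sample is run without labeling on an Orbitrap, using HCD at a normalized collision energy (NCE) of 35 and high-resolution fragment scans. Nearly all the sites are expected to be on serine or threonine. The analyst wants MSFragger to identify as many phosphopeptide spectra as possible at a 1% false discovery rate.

At this energy most phosphates detach during fragmentation, so search phosphate only as labile mass offsets. Remove it from the variable modifications, enable labile mode, and enter 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Enable delta mass localization with a fragment remainder of −18.01056. The summed offsets identify even doubly and triply phosphorylated peptides.

Keeping variable phosphate alongside the offsets seems safer, but it predicts fragments that are mostly absent. Expect offsets alone to give roughly 15% more label-free matches than that hybrid, which only draws level near NCE 25.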